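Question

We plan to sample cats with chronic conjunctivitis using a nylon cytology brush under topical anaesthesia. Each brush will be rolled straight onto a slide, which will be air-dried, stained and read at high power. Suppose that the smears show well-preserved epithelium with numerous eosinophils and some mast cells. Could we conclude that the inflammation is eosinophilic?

Best answer

Yes, although brushes do invite a mistaken assumption, that harder scraping means more material delivered. For PCR on healthy cat conjunctiva, a soft flocked swab supplies roughly five times more DNA than a cervical brush, probably owing to fit and perhaps to how cells are held and released.

That shortfall matters when the aim is to get the most DNA through an extraction. You are identifying intact cells on a slide, an established use of conjunctival brushes, and the smear itself shows whether the sample is adequate. Eosinophils are not a normal finding there, so numerous ones indicate eosinophilic inflammation. Use the brush and read the slides as usual.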